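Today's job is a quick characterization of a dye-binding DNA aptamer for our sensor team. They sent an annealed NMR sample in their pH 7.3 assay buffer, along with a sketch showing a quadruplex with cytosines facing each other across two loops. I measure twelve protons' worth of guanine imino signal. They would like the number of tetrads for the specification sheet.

I cannot write three yet. Those cytosines could pair against a fourth tetrad and wipe out its iminos through protonation exchange. A cold run might leave that motion unfrozen, so I will step this tube through pH 4.5 to 9.4, including 5.0 and 5.8, without ever reannealing. At the fullest point, total Hoogsteen imino area divided by four one-proton areas gives my count. Precedent is slim, so I need to see it myself: signals that return in acid while the aromatic pattern and conformer ratios hold would point to a tetrad that was there all along.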